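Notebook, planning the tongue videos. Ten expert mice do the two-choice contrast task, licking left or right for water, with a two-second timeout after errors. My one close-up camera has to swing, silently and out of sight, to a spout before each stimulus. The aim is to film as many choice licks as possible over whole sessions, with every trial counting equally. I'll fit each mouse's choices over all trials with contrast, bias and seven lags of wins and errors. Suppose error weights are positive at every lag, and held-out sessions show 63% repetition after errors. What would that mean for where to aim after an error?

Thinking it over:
Positive error weights would say that my mice tend to return to the side that just failed, which is odd for experts. Seeing it at all seven lags makes me suspect a slowly wandering side preference. My model has one fixed bias per mouse, so any drift would leak into the history terms. Errors would also cluster in strongly biased stretches, making trials after errors a special population. I couldn't claim from this fit that an error causes repetition.

But does the camera need that claim? If a mouse licks left wrongly because it currently favours left, that lick still tells me where the next one will probably land. Removing the drift might reveal a small tendency to switch, yet I have to film the animal with its drift included. The 63% is a direct count, in unseen sessions, of the very event I want to catch.

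I also wonder whether the repeats come mostly from sated, disengaged stretches late in the session. That would hurt if I wanted only attentive licks, but I'm filming whole sessions and valuing every trial equally, so those count in full. The contrast term will dominate many choices, but it is unavailable when the camera moves, and the repetition figure already averages over whatever stimuli followed.

That leaves the possibility that filming changes the behaviour I measured. A visible or audible swing could become a cue, and a longer pause could weaken the carryover between trials. Mine is silent and hidden, and I'm keeping the same task with its two-second timeout, so I have no reason to expect either effect.

After an error, then, I'll aim at the spout the mouse just licked. I expect to catch about 63% of those next choices, against 37% if I swung to the other side, with some spread among the ten animals. I'm confident in that as a forecast for these mice on this task, and I can use it without settling why they repeat.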